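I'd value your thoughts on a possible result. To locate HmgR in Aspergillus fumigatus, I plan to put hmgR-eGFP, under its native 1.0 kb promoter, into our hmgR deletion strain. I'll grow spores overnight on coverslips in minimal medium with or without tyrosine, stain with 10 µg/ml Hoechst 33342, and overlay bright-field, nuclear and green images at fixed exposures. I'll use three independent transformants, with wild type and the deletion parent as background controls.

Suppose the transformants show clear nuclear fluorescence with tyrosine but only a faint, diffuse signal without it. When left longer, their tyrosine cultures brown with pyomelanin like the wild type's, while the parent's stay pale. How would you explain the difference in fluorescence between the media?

The browning catches my eye, because it tells you whether the fusion works. eGFP adds about 27 kDa, and a tag that size could upset a transcription factor's folding or activity, leaving you imaging a dead protein. If that had happened, though, your transformants should stay pale like the deletion parent. HmgR is needed to induce the tyrosine degradation genes that produce homogentisate, the precursor of pyomelanin, and the fusion is the only source of HmgR in these strains. Three independent transformants brown like the wild type, so the tagged protein is doing its job, and I'm comfortable trusting its location.

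Then why the difference between media? The native promoter should preserve normal regulation, and fixed exposures make the brightness comparable. The wild type and parent will show how much signal is autofluorescence in each medium, and overlap with Hoechst identifies the bright spots as nuclei. Agreement among transformants also makes an odd integration site unlikely.

The natural reading is that HmgR responds to tyrosine. Without it, there is little demand for the pathway, and the protein is probably present at a low basal level, with no visible concentration in nuclei. If the faint signal matches your untagged controls, it is simply below detection. With tyrosine, or a metabolite made from it, hmgR expression most likely rises and the protein collects in the nucleus, where it activates the cluster.

Increased nuclear import or retention could contribute too, since the same amount of protein looks brighter when gathered into a small volume. If you want to apportion the two, an anti-GFP blot from both media would show how much the total amount changes.

So I would explain your images as tyrosine-induced accumulation of functional HmgR in the nucleus, which is just what you would expect of the regulator that switches on tyrosine breakdown.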